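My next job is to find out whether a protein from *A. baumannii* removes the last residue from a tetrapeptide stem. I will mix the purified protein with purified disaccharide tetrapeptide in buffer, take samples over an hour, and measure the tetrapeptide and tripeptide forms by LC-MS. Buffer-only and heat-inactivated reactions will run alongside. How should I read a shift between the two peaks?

Most people would begin by plotting both peaks against time and calling tetrapeptide loss with matching tripeptide gain carboxypeptidase activity. Is there any reason for me to hesitate?

There would be if I were comparing extracts of mutant cells. In *A. baumannii*, anhydro-tetrapeptide rises and anhydro-tripeptide falls when the carboxypeptidase ElsL is missing, but also when the transpeptidase LdtAb is missing, in that case probably because the wall supplies different fragments. With such extracts I would need UDP-MurNAc-tetrapeptide to tell the two apart.

My tubes, though, hold one purified protein and one defined substrate. There is no wall to change the supply of fragments, and every reaction starts with the same material. Tripeptide that appears must have been made from the tetrapeptide I added. A precursor search or a wall digest has nothing to contribute.

I will run the time course as planned and confirm the product by mass and retention time. If tripeptide grows at the expense of tetrapeptide, and neither control shows conversion, I will conclude that the preparation has L,D-carboxypeptidase activity.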